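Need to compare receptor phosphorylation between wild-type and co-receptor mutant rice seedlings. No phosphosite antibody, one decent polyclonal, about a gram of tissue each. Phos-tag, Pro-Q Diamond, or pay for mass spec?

I'd try Phos-tag with your polyclonal, since it needs little tissue. Pro-Q Diamond needs more purified receptor than you're likely to recover.

1. Extract about 100 mg per replicate with phosphatase inhibitors and no EDTA, including a lambda phosphatase control without inhibitors.

2. Start with a 6% gel containing 25 to 50 µM Phos-tag, and wash it in 10 mM EDTA before transfer.

3. Compare the shifted fraction across three biological replicates, with an ordinary blot alongside, because some receptors accumulate poorly without their co-receptor. If yours drops, load matched receptor amounts so that a faint shifted band isn't mistaken for lost phosphorylation.

Large receptors can resolve poorly, so lower the Phos-tag if bands smear. Pay for IP and mass spec if that fails or you need sites, but grow several more grams first.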